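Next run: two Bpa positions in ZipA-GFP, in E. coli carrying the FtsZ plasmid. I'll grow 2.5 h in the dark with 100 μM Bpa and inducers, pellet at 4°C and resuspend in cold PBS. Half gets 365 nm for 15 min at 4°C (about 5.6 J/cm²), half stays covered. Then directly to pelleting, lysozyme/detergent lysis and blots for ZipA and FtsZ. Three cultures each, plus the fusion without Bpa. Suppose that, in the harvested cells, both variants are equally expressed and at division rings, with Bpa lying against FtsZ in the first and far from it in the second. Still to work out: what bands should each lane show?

Excited Bpa reacts only within a few ångströms, so capturing FtsZ requires both light and contact. Could the UV induce SOS and let SulA dismantle the rings first? That would need new transcription and translation. Light at 365 nm damages DNA weakly, and cells held at 4°C in PBS for 15 minutes, then lysed directly, will make essentially no SulA. The contacts present at harvest are therefore a sound basis for prediction.

All lanes should show free FtsZ near 40 kDa on the FtsZ blot. The ZipA blot should show the fusion at roughly 75–80 kDa, since ZipA runs slowly, plus any native ZipA near 50 kDa. If the no-Bpa control carries the amber codon, it will have little full-length fusion.

Covered samples and the no-Bpa control should show no adduct. The irradiated second variant should show no FtsZ adduct, though it might capture another neighbour. **Only the irradiated first variant should gain a band at roughly 115–120 kDa on both blots, in all three cultures, with most protein remaining uncrosslinked.**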